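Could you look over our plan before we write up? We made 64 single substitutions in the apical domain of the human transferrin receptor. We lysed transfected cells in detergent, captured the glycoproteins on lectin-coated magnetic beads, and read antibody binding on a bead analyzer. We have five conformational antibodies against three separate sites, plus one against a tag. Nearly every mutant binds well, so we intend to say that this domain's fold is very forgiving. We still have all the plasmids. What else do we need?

Stain the mutants in fixed, permeabilized cells with the same antibodies before making that claim, and above all include those that passed on beads. Your beads display extracted, lectin-selected receptor, which may bind well even when the membrane-associated protein binds poorly. Retesting only failures cannot uncover that.

1. Titrate both assays into the linear range with wild type, aiming for a flow cytometry signal above five times background.
2. Express binding as 100 × (mutant − mock)/(wild type − mock), and set aside mutants with tag signals under about 40%.
3. In each assay, flag possible global misfolding when all five antibodies fall below 50%.
4. Using replicates, classify mutants as retained in both, impaired in both, or format-dependent, and see where they cluster on the structure.
5. Check disagreements against surface delivery.

The number flagged can differ severalfold within a region. Evidence for this is narrow, and your assays may well agree, but only the comparison will tell you. Until then, write that the mutants retained antibody binding after solubilization and lectin capture.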